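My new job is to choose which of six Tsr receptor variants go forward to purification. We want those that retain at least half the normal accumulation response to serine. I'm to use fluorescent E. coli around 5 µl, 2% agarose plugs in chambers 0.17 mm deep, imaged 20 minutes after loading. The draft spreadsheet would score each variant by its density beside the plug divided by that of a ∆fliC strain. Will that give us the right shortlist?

The shortlist depends on the denominator, so I'll fix that first. In this assay, ∆fliC cells are absent from the zone beside the plug at 20 minutes. The gap goes with being unable to swim and doesn't signal repulsion. Dividing by a nearly zero count would make even an unresponsive swimmer look attracted, and a few stray cells could swing the scores between sessions. I need a baseline of cells that swim without being drawn in.

First, I'll put all variants and controls in the same background, confirm that the test strains swim, and match their densities in motility buffer.

Second, I'll give the wild type and each variant both a 100 µM serine plug and a buffer-only plug. I'll also run ∆tsr at a serine plug, where it swims but doesn't accumulate. Every plug will dry for 5 minutes before loading.

Third, I'll check the edge using ∆fliC and its parent at separate buffer plugs, imaging immediately and at 20 minutes. Focusing through the full depth will show the true gel boundary and any cells outside my normal plane. I'll measure the gap here, since I can't borrow its width from another setup, and exclude cell-free areas from fluorescence ratios.

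Fourth, I'll count swimmers at 20 minutes in one fixed band measured from the true boundary. For each strain, enrichment E is density at the serine plug divided by density at the buffer plug.

Fifth, I'll calculate the retained response as (variant E − 1) / (wild-type E − 1). Subtracting one makes no accumulation score zero. If wild-type E were 9, a variant would need an E of 5 to reach half.

I'll delete the ∆fliC denominator from the spreadsheet and send forward variants that score at least 0.5 across independent cultures and clearly accumulate more than ∆tsr.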